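Read a metabolite table hastily, and you'll dismiss whatever falls after drug treatment as an unlikely carrier of the drug's effect. Yet the active molecule can be among those that fall. The cells may be exporting it into so much medium that the software registers no peak.

Now consider fly cells taking up a fluorescent sugar polymer. A drug that slows entry can seem to do nothing, because it also slows the polymer's return to the medium. A one-minute exposure reveals the defect. Both cases warn us that a cell's contents depend on what goes out.

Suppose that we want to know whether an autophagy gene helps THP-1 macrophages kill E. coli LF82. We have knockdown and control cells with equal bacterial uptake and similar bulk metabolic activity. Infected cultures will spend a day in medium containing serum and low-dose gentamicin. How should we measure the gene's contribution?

Once again we want a rate from a container with an outlet, and a change in outflow could pass for a change within. Our bacteria stand where the metabolite and polymer stood. If knockdown increases their exit, it will seem to improve killing, or a real defect will be masked. If it reduces exit, we may invent a defect. Normal metabolic activity excludes neither.

Under continuous gentamicin, leaving alive looks like being cleared. And unlike the chemist, we cannot just search the medium harder, because those bacteria are dead. So wash twice, supply antibiotic-free medium for about two hours, and plate supernatant and lysate separately. Report retention from baseline together with release. Optical density may miss early growth outside, so plate macrophage-free supernatant at intervals too, and shorten the window if its counts rise.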